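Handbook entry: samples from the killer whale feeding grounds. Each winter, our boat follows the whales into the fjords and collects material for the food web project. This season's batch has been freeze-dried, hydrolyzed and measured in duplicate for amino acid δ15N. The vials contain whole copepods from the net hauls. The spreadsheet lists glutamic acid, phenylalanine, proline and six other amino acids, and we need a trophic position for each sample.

The glutamic acid–phenylalanine gap widens with each trophic step. In whale skin it widens less than assumed, so proline may serve better, although mixed results make checking against known diets necessary.

1. Confirm the material, because enrichment depends on the consumer. These are copepods, so the whale problem does not arise.
2. Calculate TP = 1 + (Glu − Phe − 3.4)/7.6 as usual, because these constants suit marine plankton.
3. Check that values fall around 2 to 3, since copepods mostly eat algae and small grazers.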